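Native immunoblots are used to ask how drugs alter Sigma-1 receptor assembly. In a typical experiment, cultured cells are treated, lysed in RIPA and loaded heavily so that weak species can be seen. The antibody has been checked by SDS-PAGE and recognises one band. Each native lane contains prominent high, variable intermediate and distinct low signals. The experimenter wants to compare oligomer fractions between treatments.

**1. Does the antibody check show that all three signals are receptor?**

No. Native separation preserves complexes and epitopes that denaturation destroys. Under these conditions the high signal is probably background. If it equals the specific signal, counting it makes a real rise from 10% to 70% look like a rise from 55% to 85%.

**2. Which controls identify the real signals?**

Above all, run knockout lysate next to wild type on the native gel, and trust only what disappears. Also compare roughly 25 and 60 µg. Background should weaken with less protein, but weakening alone is inconclusive. Finally, incubate intact cells with 2 µM BD-1047 for three hours, which should transfer signal from the low position to the intermediate one.

**3. What is reported when the controls agree?**

Report O/(O + P) per lane, where O is the intermediate oligomer intensity and P is the low protomer intensity. This measures only what withstands extraction. Support for these assignments is narrow, so repeat the knockout control with any new cell line, antibody or detergent.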